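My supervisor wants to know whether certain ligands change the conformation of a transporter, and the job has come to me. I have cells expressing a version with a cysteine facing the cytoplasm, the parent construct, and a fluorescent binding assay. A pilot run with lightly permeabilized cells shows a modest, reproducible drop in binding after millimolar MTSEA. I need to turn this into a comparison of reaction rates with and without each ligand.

First I must titrate the detergent until adding more no longer deepens inhibition, while making sure that binding survives. A modest drop could mean that all the transporters are slightly impaired, or that a few are fully blocked and the rest never met the reagent. MTSEA's supposed permeability does not settle this, and neither does reproducibility.

I will run MTSEA from 1 μM to 5 mM for five minutes at each of several digitonin levels, starting at zero and going above 25 μg/mL. After washing, I will quantify fluorescence at the plasma membrane, leave out the cell interior, and subtract the signal that persists with a saturating competitor. Uptake would be useless because leaky cells cannot accumulate substrate. Each curve needs its own detergent-only reference, or I will mistake detergent damage for modification. I will stay with MTSEA, since the bulkier MTSET may fail even in opened cells.

My working dose will be the lowest that gives the greatest inhibition with binding preserved. In the detergent-only cells, I should see accumulation of a transported dye almost vanish while a good share of the membrane binding stays. I cannot borrow this dose from another cell line. If inhibition levels off short of completion with both detergent and reagent, I can then consider a real partial effect.

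Next I will treat the parent at that dose. It may react a little, so I need its rate to be much lower than the mutant's. For both, I will use k = ln(2)/(t × IC50), with seconds and molar units.

Only then do the ligands come in. They will be present during MTSEA exposure alone, and every sample will be washed into one common buffer for measurement. A higher k will suggest a more open cytoplasmic pathway, and a lower k a more closed one. Neither will tell me that the residue touches substrate.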